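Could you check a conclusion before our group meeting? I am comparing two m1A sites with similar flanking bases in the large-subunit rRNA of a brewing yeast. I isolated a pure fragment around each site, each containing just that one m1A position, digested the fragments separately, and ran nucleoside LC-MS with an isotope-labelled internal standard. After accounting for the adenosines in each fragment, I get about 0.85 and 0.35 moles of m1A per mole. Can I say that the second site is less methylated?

Compare the two values directly: the second site is less methylated, at about 35% against 85%. That gap far exceeds the roughly 10% error expected of the measurement.

Ranking becomes unsafe when the numbers come from reverse transcription stops and mismatches, because the enzyme can silently read through m1A more often at one site, despite similar flanks. You measured the nucleoside itself in separate fragments, so reverse transcriptase played no part. Present both occupancies with their uncertainties and state your conclusion as planned.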